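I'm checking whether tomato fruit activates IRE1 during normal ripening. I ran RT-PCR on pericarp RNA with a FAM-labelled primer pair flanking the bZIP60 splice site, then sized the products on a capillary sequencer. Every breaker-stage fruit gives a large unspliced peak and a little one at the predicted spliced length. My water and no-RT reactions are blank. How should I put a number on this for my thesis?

First amplify tomato genomic DNA beside the cDNA, matching unspliced input and PCR conditions. Entirely unspliced bZIP60 can yield a small, repeatable spliced-length product, probably through its double hairpin, and your blanks lack the template to reveal it. The evidence comes from Arabidopsis, so let this control establish the size in tomato. Subtract its signal, and claim splicing only where fruit exceeds the control mean by three standard deviations. If dilutions show that detecting the little peak saturates the large one, report background-corrected copies per microgram from a spliced RNA standard curve instead of a percentage.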